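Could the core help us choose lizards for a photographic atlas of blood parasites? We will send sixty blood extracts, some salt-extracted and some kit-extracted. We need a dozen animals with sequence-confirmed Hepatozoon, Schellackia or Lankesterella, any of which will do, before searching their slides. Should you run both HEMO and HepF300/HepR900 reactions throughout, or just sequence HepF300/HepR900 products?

The mixed extraction methods need not worry you, since both perform similarly on blood.

More interesting is that one reaction will sample several possible targets, and unequal recovery can make a real one vanish. Short-read bacterial assemblies, for instance, lose transfer RNA genes lying in long repeats. Likewise, HepF300/HepR900 favour Schellackia and Lankesterella in mixed infections, so a clean trace can conceal Hepatozoon.

That does harm only when the answer depends on the concealed member. It may well happen among your samples, but whichever parasite supplies the sequence qualifies the lizard for your list. Finding a second would select the same animal.

We will therefore run HepF300/HepR900 alone, sequence the products, and send you twelve confirmed animals as soon as we have them.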